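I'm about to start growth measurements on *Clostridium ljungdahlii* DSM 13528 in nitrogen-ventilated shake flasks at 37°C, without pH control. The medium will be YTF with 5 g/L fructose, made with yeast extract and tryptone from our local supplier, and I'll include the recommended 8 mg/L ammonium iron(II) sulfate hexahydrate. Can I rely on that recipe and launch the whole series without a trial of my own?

Your yeast extract and tryptone lots are the one unknown, since they set the background iron. Everything else matches the conditions in which that dose, 20 µM iron(II), cures YTF's iron shortage and roughly halves batch time. Keep it, but check once, because reproducible curves and complete sugar use can hide a shortage. Split an active preculture into duplicates with and without iron, and follow CO₂ transfer rate, OD, pH and fructose. Ignore a brief early dip. Launch the series once the supplemented flasks show no sustained plateau with sugar remaining.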